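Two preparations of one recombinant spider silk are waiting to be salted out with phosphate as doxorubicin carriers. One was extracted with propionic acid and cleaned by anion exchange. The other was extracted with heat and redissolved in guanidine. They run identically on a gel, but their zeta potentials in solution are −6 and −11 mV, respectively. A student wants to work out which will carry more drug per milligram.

Most people would pick the more negative solution, since doxorubicin is cationic. But the drug binds spheres, whose charge depends on what assembly exposes, which can depend on purification. The ranking can therefore reverse: acid silk spared guanidine may give spheres twice as negative that load roughly 70% more.

Evidence is limited, so measure both sphere types' zeta potentials in 10 mM NaCl. Then incubate them overnight with drug. By mass balance, loading = concentration drop × volume / sphere mass.

Precipitation and guanidine thiocyanate resolubilization erase size and texture differences, but equal charge and loading do not necessarily follow.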